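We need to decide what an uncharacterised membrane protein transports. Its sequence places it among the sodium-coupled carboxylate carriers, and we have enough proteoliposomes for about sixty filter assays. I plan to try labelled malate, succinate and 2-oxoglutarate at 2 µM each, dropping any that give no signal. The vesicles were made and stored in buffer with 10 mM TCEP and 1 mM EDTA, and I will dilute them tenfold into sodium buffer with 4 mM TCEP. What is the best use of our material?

As written, your screen could reject all three compounds even if all are substrates. Each reaction would contain 4.6 mM TCEP, over two thousand times the label concentration. TCEP has three carboxylate groups, and several millimolar can flatten uptake by a dicarboxylate carrier. Two arms may be enough to engage the site while the rest stays in solvent.

1. Spend your first effort on buffer exchange. Merely omitting TCEP from the diluent still leaves 1 mM outside and 10 mM inside. Pellet the vesicles, resuspend them in sodium-free loading buffer without TCEP or EDTA, freeze and thaw them, and repeat before extruding. Use β-mercaptoethanol if reduction is necessary.
2. Screen the three labels in TCEP-free sodium buffer against protein-free vesicles. Allow about half your material for this.
3. With the best substrate, titrate back any additive you want to retain that has multiple acidic groups. EDTA qualifies, although such compounds do not all bind. Include zero-additive and protein-free samples, and hold pH, sodium and potassium constant. Keep only doses that do not slow initial uptake. For TCEP, begin at or below 0.5 mM, a provisional figure based on one protein.
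4. If TCEP inhibits, try an equal dose of β-mercaptoethanol and, should one exist, a functional cysteine-free version of the carrier. These controls address redox effects.
5. Raise the substrate concentration, S. For a competitor at concentration I with inhibition constant Ki, relative activity is (Km + S)/(Km(1 + I/Ki) + S), so it should recover as S rises. Without recovery, leave the mechanism open.
6. Use spare detergent-solubilised protein to look for thermal stabilisation by 10 mM neutralised TCEP, with 50 mM sodium and your new substrate as a reference. TCEP increases CPM fluorescence, so run wells without protein and load around 8 µg per 50 µl in the others. Later, a much weaker shift in a folded binding-site mutant would help locate the interaction. Do not convert shifts into affinities.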